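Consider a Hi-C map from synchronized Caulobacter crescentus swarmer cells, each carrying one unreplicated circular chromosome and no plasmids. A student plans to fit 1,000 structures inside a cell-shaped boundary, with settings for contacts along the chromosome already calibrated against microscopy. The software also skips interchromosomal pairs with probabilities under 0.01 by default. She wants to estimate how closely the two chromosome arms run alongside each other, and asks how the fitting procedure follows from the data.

Each ligation records two loci that were close in one cell. Pooling cells and normalizing gives an estimate of the fraction p in which that pair touches. A population of S structures should therefore contain the contact about S × p times, and a cutoff c removes all pairs expected fewer than S × c times.

In a nucleus with many chromosomes, neighbors vary between cells. Interchromosomal probabilities are then individually tiny, yet their sum is large and governs radial placement. This is why 1,000 diploid genomes modeled at 200 kb from Hi-C alone need that cutoff near 0.002.

For N separate DNA molecules, the number of molecule pairs is N(N − 1)/2. These swarmer cells have N = 1, which gives zero. The interchromosomal default thus discards nothing, and she can leave it alone.

The ordinary procedure follows. Using her calibrated settings, she assigns each retained contact to about 1,000 × p structures, optimizes coordinates and repeats until convergence. She then measures distances between loci equally far from the origin on opposite arms and confirms that independent runs agree.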